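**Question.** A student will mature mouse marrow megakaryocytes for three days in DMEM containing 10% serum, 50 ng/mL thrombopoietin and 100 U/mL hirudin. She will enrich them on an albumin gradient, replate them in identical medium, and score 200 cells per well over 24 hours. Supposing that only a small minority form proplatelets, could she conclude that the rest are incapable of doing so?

**Model answer.** The design tests the capacity for a terminal step under conditions chosen for growth. Where that step needs cycling to pause, continued stimulation can make competent cells appear incompetent.

Serum supports the endomitotic cycles of maturation, but proplatelets emerge almost exclusively during G1. Some of her round cells may therefore be capable but still cycling. Her count would describe performance in this medium, and could underestimate capacity.

Switching mature cells to serum-free medium can increase the fraction that respond within 24 hours, probably by G1 arrest. Findings from different laboratories are mixed, so she should test this in at least three independent preparations. Each should be matured in serum and divided directly after the gradient. One half returns to complete medium, while the other is washed gently without serum and placed immediately in warm, serum-free DMEM, with thrombopoietin matched. The starved cells do not require hirudin, although marrow cells in serum usually do.

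She should then compare viability and absolute numbers as well as percentages. More proplatelet-bearing cells after withdrawal would show that her original assay had missed capable cells.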